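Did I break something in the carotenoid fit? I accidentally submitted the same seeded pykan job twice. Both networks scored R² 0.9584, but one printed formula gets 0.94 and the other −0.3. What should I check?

Probably not. The matching network scores point to the symbolic conversion, which can give good or useless formulas from the same seed, apparently by amplifying tiny numerical differences. Save both runs, then compare the formulas and score each against its network's predictions (fidelity R²).

1. If the functions differ, check each edge's fit and restrict auto_symbolic to a few simple functions. Pass the whole calibration set through just before converting, then refit for about 200 steps without the sparsity penalty. Failures can persist, so repeat about six times and count them.
2. If only the constants differ, export at full precision and confirm that both refits converged. Use separate checkpoint folders, since duplicate jobs can overwrite each other.
3. If the formulas match, check input order and scaling in the scoring code.

Plot the bad formula's residuals too, as a few huge errors suggest a near-zero denominator or runaway exponential. The 0.94 formula is fine to use if it holds on samples you didn't use to choose it. If reruns must match, train with Chebyshev edge functions, which need no conversion.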